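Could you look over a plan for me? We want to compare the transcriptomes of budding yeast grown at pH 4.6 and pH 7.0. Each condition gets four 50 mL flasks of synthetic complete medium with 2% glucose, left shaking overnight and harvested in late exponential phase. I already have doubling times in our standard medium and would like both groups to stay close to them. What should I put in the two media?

Give both groups 2.5 g/L ammonium sulfate and 2.5 g/L urea, using ammonium-free nitrogen base. Ammonium alone acidifies cultures, while urea alone raises pH and can slow growth considerably. Together they largely balance.

Then add only a little buffer, because even about 35 mM citrate-phosphate prolongs lag at neutrality, which would confound your comparison. Use 9.4 mM Na₂HPO₄ with 5.3 mM citric acid for pH 4.6, and 16.5 mM with 1.8 mM for pH 7.0. Adjust the pH and filter-sterilize. Strain coverage is thin, so confirm doubling times and harvest pH beforehand.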